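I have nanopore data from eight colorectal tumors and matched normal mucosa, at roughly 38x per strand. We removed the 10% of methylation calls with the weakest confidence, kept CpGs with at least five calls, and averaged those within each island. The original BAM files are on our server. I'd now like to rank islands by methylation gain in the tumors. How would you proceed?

First establish which CpGs each average contains. Weak calls cluster at certain sites, so even your depth can leave something like 10% of island CpGs unreported. Those appear to be mainly unmethylated. An island's mean may therefore be inflated, possibly by different amounts in tumor and normal tissue. The evidence for this is limited, so measure it in your samples.

Return to the BAMs and extract total calls (N) and passing calls (V) per site, keeping your genome-wide threshold and strand handling. For each sample, calculate the share of all island sites with N ≥ 5 but V < 5. Keep N < 5 as its own category. Break losses down by promoter class and GC content too, because average coverage won't reveal them.

Then rank the islands, showing each one's tumor and normal dropout alongside. Rank them again without sites where (N − V)/N exceeds 0.10, as these can be less trustworthy. For candidates that move sharply or lose many sites, try another caller or confirm by bisulfite sequencing that includes the missing CpGs.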